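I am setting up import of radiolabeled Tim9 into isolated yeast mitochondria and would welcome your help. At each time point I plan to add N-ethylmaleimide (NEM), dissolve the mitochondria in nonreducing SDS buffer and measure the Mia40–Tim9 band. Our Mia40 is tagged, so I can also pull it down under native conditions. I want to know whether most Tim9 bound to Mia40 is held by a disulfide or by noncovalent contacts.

Most people would divide linked Tim9 by total bound Tim9 and call the remainder noncovalent. That assumes NEM preserves every bond. In purified human Ero1–PDI, the partners are about equimolar, yet less than a fifth runs linked after NEM. Nearly all does when PDI's partner-releasing cysteine, Cys400, is changed to alanine. Mia40 is a different enzyme, so find out whether it shows a gap at all.

Split a native pull-down equally. Run one half reduced to count all bound Tim9, and the other NEM-treated and unreduced to count linked Tim9. If they agree, keep your protocol.

If linkage is much lower, the remainder could be noncovalent or could have lost its bond during handling. The PDI mutation does not transfer directly to Mia40, so try acid quenching followed by alkylation in denaturant. It may or may not recover more, which a parallel NEM sample will tell you. Even a successful trapping mutant would not measure wild-type bonding.

Plot linked Tim9 as a lower limit beside total bound Tim9. Call binding mostly covalent where that limit exceeds half, and leave the other time points unassigned.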